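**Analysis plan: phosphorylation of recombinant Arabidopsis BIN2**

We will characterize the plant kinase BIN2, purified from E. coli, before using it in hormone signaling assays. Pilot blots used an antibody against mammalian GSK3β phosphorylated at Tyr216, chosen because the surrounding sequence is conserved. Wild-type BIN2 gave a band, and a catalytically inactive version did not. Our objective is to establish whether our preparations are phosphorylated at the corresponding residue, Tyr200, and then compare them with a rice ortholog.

**Rationale.** Assignment to Tyr200 will depend chiefly on a Y200F control. Inactivating the kinase removes all autophosphorylation, so the pilot would look the same whichever phosphotyrosine the antibody bound. Conservation offers no guarantee: the phospho-HIPK2 (Tyr361) antibody, used for the similar DYRK1A Tyr321 site, also binds bacterially produced DYRK1A-Y321F. That evidence is qualitative and does not predict our antibody's behavior, which we will test directly.

**Samples and detection.** Wild-type, inactive and Y200F proteins will be expressed under identical conditions and loaded equally on the same gels. We will probe with each candidate antibody, a general phosphotyrosine antibody and a tag antibody. Candidates will be selected on these results, regardless of their advertised targets.

**Quantification.** We will subtract the inactive lane's phospho-signal as background and divide by each lane's tag signal. No ratio will be reported where the tag signal approaches background.

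**Decision rules.**

1. If Y200F retains signal, the antibody will be classed as not site-specific. We will not estimate occupancy from the difference between wild type and Y200F, because their activities may differ.
2. If Y200F loses signal but still autophosphorylates elsewhere, we will accept the antibody for Tyr200 in bacterially expressed BIN2.
3. If Y200F shows no autophosphorylation, the test will be inconclusive, since we may simply have made a second inactive kinase.
4. If no antibody clearly passes, we will localize the phosphate by tandem mass spectrometry.

**Reporting.** Until the site is resolved, we will name the antibody, describe the result as tyrosine autophosphorylation by an actively folded kinase, and state that the residue is unidentified. Published mapping will be cited separately.

**Scope.** The rice ortholog will receive its own controls because its phosphorylatable tyrosines may differ. Protein from plant cells would also require fresh validation, as other kinases could contribute there.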